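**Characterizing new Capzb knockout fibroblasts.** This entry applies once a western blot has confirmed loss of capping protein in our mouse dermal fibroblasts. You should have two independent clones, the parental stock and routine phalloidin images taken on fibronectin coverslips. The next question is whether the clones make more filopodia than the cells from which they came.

Filopodia counts arise from both genotype and attachment. Fibronectin can drive knockouts toward stress fibers and focal adhesions, concealing an increase.

1. Seed every line on untreated glass, poly-L-lysine and fibronectin, because weaker attachment can expose the phenotype.
2. Match serum and fix gently, since serum alters adhesion and loose cells wash off.
3. Compare knockout minus parental counts between surfaces, because controls also respond to coating.
4. Film weakly attached cells to exclude retraction fibers.
5. Record the substrate with each conclusion, since a negative on fibronectin may hold only there.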